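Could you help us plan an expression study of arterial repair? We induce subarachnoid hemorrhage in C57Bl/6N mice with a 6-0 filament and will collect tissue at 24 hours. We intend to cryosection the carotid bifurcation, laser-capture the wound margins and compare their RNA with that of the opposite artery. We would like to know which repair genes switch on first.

Collecting the bifurcation is customary, but it would probably give you mostly unpunctured wall. In C57Bl/6 mice, the filament usually appears to exit earlier, where the internal carotid bends just inside the skull. Cut the artery flush with the carotid canal's inner opening, under direct vision, and keep everything through the proximal middle and anterior cerebral arteries, since sites vary. Section from the proximal end, and capture RNA only beside a confirmed breach. Evidence for this location is limited, so first check exits in freshly euthanized pilots with the filament left in place.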